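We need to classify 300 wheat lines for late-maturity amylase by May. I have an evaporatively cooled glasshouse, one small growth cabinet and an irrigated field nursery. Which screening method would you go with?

I'd cool detached tillers from the field nursery, then test the ripe grain by high-pI α-amylase ELISA. Tillers fit a small cabinet far better than pots.

Tag four to six per line at anthesis, cut at soft dough (about 25 days, earlier in heat), and stand them in water for seven days at 18 °C days and 12 °C nights. Ripen them in the glasshouse with the heads dry. Stagger sowings to spread the load, include resistant and susceptible checks in every batch, and retest borderline lines. Set the cutoff from Hartog and Janz, since tall resistant checks like Halberd can turn positive when cooled after warm growth. This varies between labs, so confirm yours stay low in each batch.

If the nursery won't flower by early March, grow the plants in the glasshouse, provided it stays below about 28 °C. Without the ELISA, use Ceralpha on fully ripe, unsprouted grain.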